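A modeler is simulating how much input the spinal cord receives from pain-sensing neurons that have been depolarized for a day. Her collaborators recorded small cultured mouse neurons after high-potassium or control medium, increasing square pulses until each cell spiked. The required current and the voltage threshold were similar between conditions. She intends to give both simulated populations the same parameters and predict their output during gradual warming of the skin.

**1. Do these recordings justify identical parameters?**

No. They constrain only the first spike after a sudden input. Gradual warming depolarizes slowly, giving sodium channels time to inactivate. A treated neuron could match controls on a pulse yet remain silent during slow drive, so her model may overpredict spinal input.

**2. What should she request?**

She needs both ramps and steps from each cell, held at −60 mV within an hour of washout. Ramps should last 1 s and grow in 10 pA increments until firing is reliable, stopping at 1 nA. Steps of 1 s should locate rheobase and continue to double, triple and quadruple it, with spikes counted throughout.

**3. What must the fitted populations reproduce?**

Above all, they must match ramp rheobase and the share of cells firing to ramps, followed by the spike counts. Cells that spike only to steps belong in the fit as having ramp rheobase above 1 nA. Reduced sodium availability is a plausible but unproven mechanism, which voltage-clamp recordings could test.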